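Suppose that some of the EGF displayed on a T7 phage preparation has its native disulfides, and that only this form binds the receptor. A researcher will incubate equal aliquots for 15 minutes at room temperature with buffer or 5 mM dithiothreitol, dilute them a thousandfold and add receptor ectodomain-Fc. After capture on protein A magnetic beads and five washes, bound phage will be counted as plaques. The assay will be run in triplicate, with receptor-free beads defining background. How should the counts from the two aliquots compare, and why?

Plaque counts depend on both capture and infectivity, so dithiothreitol could lower them by damaging the phage. To mimic a large loss of binding, however, it would have to inactivate most particles within 15 minutes. T7 assembles in the reducing bacterial cytoplasm and does not rely on disulfides to hold its capsid or tail together, making such damage unlikely. Titring both aliquots before capture would confirm this.

The reductant could also attack the disulfide-rich receptor or its Fc tag. After dilution, though, only 5 µM remains, which is too little to cause appreciable damage during an ordinary binding incubation. The beads and washes then treat both samples essentially alike.

Dilution also permits reduced EGF to reoxidise. Erasing the difference would require most of it to regain all three correct disulfide pairings before capture. Air oxidation is slow and also yields mispaired forms, so a prompt assay should allow only limited recovery. Some EGF may likewise escape reduction, leaving residual binding.

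The buffer aliquot should therefore give substantially more plaques, well above the receptor-free background, while the dithiothreitol aliquot should fall towards that background without necessarily reaching it. Reduction opens the disulfides that maintain EGF's binding conformation, so the treated phage remain infectious but are washed away. The size of the drop depends on how much native EGF was initially displayed and how completely it was reduced.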